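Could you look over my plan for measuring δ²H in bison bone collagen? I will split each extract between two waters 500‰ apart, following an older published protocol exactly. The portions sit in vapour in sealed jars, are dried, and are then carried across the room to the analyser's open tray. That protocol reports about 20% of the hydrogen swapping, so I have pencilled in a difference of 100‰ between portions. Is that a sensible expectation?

Yes, keep it. The published 17–25% misleads when collagen is equilibrated online, in an evacuated autosampler at 60°C for two hours, where about 6% is typical. Your samples equilibrate in jars and travel through air, so your offline protocol is the matching precedent, and 0.20 × 500 gives about 100‰.

Go ahead, keeping drying and transfer times identical for samples and standards. Results are mixed across laboratories, so confirm each sample's apparent fraction as f = aliquot difference / (500α), where α is your stated fractionation factor, and use that in the correction.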